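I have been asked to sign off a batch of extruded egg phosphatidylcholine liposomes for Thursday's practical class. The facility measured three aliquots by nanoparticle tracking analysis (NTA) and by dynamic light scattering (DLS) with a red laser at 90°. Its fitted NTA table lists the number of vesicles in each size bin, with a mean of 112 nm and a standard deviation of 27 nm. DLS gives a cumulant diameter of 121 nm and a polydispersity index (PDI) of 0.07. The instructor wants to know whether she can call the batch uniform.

Both widths look small. Is there any reason to distrust them?

A narrow NTA result can mislead when it has been converted to intensity weighting with the thin-shell scattering factor. With these optics, that factor plays down both small vesicles and those near 350 nm, and the converted relative variance typically comes out about 40% below the PDI. A broad batch can then slip under the customary cutoff of 0.1.

This table, though, lists numbers of vesicles. No scattering weight has been applied, so none can have narrowed it. I can read the figures in the ordinary way.

1. I note the fit settings for the record. The standard is iterative maximum likelihood from a flat starting distribution, stopped when chi-squared between the observed and predicted histograms of mean squared displacement changes by less than 1%.
2. I take the fractions as pᵢ = Nᵢ/ΣNᵢ, where Nᵢ is the count at diameter dᵢ.
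3. I compare the mean, m = Σpᵢdᵢ, with the DLS diameter. At 112 nm against 121 nm, it is about 7% lower. Anything from equal to about 20% lower is normal.
4. I calculate the relative variance, RV = Σpᵢ(dᵢ − m)²/m². This is simply the squared ratio of standard deviation to mean, so (27/112)² gives about 0.06. That is roughly 0.01 from the PDI, comfortably inside the usual 0.05.
5. I list the values for all three aliquots, marking NTA as number-weighted and DLS as intensity-weighted.

The means agree as well as I would expect, and both measures of width are below 0.1. Nothing here calls for extra bead checks or a search for aggregates. I will tell the instructor that the batch is uniform by the customary criterion and sign it off.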